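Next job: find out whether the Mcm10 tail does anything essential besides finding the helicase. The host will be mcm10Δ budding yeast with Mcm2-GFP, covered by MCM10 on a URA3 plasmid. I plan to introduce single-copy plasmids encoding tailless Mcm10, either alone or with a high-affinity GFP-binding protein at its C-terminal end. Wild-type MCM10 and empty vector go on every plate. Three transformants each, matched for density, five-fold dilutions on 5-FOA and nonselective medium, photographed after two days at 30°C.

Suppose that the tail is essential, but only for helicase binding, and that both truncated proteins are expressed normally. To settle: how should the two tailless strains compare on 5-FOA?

The most plausible wrong answer would be that neither tailless strain grows on 5-FOA, while wild-type MCM10 grows and empty vector dies, suggesting a second essential function for the tail. Working backwards, the step those controls cannot see is whether the tether leaves Mcm10 able to work, since neither contains the GFP-binding protein.

One possibility is that the tags obstruct the proteins, or that Mcm10 must leave the helicase and now cannot. The wild-type control does establish that Mcm2-GFP is tolerated. The binding protein is small, roughly 13 kDa for a nanobody, and replaces a tail that already served as an attachment. Mcm10 normally acts on the helicase and can travel with replication forks, so prolonged association is not inherently harmful. The flexible terminal regions should also give its core some freedom to reach DNA. To erase the comparison, interference would have to nearly abolish colony formation, whereas mild slowing is more plausible.

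Another possibility is that the fusion becomes stranded on the excess Mcm2-GFP that is soluble or at dormant origins. This could reduce initiation efficiency, but yeast has spare origins, and tethering greatly raises the local Mcm10 concentration at every helicase that carries it. Smaller colonies are again likelier than death. If rescue did fail, full-length Mcm10 with the same fusion would help reveal whether the tether was responsible.

Under the stated assumptions, the tailless strain with the GFP-binding protein should grow on 5-FOA across several dilutions, approaching wild type, though perhaps with smaller colonies at two days. Tailless Mcm10 alone should resemble empty vector, with little or no growth. Both should grow on nonselective medium, where the covering plasmid can be retained. That contrast would support helicase binding as the tail's only essential job under these conditions.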